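# Use ADCH charges for tetracyanoborate in polarizable phosphonium ionic liquid models

Partial charges that look reasonable in a fixed-charge model can fail in its polarizable version. This happens with phosphonium tetracyanoborate ionic liquids in CL&Pol, a force field that represents polarization with charges on springs, called Drude particles. With anion charges from CHELPG, a standard electrostatic potential fit, the anions tend to aggregate and both ions diffuse several times too slowly. Atomic dipole moment corrected Hirshfeld (ADCH) charges on the anion make diffusion roughly four to seven times faster and give agreement with experiment, especially for density.

The usual reassurances miss this error. The nonpolarizable model gives plausible relative trends when run at 400 K to overcome its sluggish dynamics, although the higher temperature may itself hide the problem. The ranking of cations also survives with CHELPG charges, so an ether-functionalized cation still outpaces its alkyl counterpart while both move far too slowly. Neither a plausible parent model nor a correct cation ranking validates the charges for polarizable use.

One possible reason for the failure is that the potential fit poorly constrains the charges on the buried boron and carbon atoms, and induced dipoles amplify the error. Alternatively, the Lennard-Jones attraction between anions may be too strong, with ADCH merely compensating. Whether ADCH also removes the aggregation isn't established.

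The agreement depends on how you scale the Lennard-Jones terms, which CL&Pol weakens to avoid counting induction twice. With ADCH charges, scaling only cation–anion interactions works. Extending the scaling to cation–cation and anion–anion interactions makes the density too low and diffusion about an order of magnitude too fast.

This behavior holds for an alkyl and an ether-functionalized phosphonium tetracyanoborate at 298 K. Its reach to other cations, temperatures or anions isn't established. The corresponding bis(trifluoromethylsulfonyl)imide liquids agree acceptably with experiment without changing the charges.

## What to do

- For other systems where you suspect this problem, run the polarizable liquid with CHELPG and with ADCH anion charges, keeping everything else fixed. A several-fold gap in diffusion shows that the choice matters there, and measured density and diffusion should decide which set to use.
- For the corresponding bis(trifluoromethylsulfonyl)imide liquids, there is no need to switch to ADCH.
- For phosphonium tetracyanoborates in CL&Pol, use ADCH anion charges from the start, and scale Lennard-Jones well depths only between cations and anions.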